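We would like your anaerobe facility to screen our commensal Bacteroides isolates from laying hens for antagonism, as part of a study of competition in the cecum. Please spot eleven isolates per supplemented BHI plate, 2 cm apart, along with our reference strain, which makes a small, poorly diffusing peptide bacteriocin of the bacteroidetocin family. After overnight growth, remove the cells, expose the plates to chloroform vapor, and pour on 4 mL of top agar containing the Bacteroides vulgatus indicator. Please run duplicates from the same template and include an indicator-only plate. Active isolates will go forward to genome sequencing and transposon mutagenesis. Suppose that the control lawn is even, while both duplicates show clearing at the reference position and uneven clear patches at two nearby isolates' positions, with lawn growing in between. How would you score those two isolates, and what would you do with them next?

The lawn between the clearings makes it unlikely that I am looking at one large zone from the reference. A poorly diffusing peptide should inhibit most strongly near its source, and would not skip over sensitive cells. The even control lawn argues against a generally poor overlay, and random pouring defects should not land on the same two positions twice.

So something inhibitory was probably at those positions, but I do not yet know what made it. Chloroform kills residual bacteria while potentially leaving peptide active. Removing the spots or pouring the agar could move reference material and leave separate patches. Does anything on these plates exclude that? A peptide that diffuses poorly may remain concentrated at the surface, just where molten agar can sweep it along. Wherever it settled, it would kill locally and spare the lawn around it. That fits both the uneven outlines and the closeness to the reference. Spots only 2 cm apart leave plenty of chances for a displaced patch to overlap a neighbor, and the same template poured in the same way could repeat the overlap. The control plate contains no producer, so it does not test this.

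Position alone therefore cannot tell me whose inhibitor this is. Either isolate might be active, but you risk building a transposon library in a strain with no phenotype to lose.

I would record both as unresolved and retest them in duplicate, one isolate per plate, with the reference on its own plate as a positive control. Only an isolate that reproducibly inhibits the indicator with no other producer present, whatever the shape of the clearing, should go on to sequencing and mutagenesis.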